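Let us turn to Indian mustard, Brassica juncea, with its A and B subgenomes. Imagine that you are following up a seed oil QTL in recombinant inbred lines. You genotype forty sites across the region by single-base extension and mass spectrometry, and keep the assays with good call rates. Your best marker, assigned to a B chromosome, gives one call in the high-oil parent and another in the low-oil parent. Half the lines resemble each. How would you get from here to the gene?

Most of you would make B-specific primers and sequence the nearest genes from each parent. But that assumes there is something to amplify in both. The instrument weighs an extended primer, and it cannot tell you which chromosome served as template. Suppose one parent carries a second A segment where B used to be. Your assay may read A as the alternative allele. It maps beautifully, because it follows the missing segment through the cross. We have little direct evidence for this cross-reading and no good idea of its frequency, which is why you check.

Two cheap checks do most of the work. Bring back the assays you threw away and line everything up along the chromosome. You want consecutive failures shared by one parent and the same half of the population. Your lovely marker may sit right in the middle of them. Group the lines by whether they have the block, and compare their oil contents.

Now deliberately amplify A and B together, across positions where they differ, and Sanger sequence each parent. Two peaks at those positions mean both copies are there. If you see only A, you have a successful reaction suggesting that B is gone, which tells you more than a blank gel.

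To learn the structure, get around tenfold coverage in long reads. Align to a contiguous assembly, the other parent's if possible, and drop secondary alignments. Divide local depth by the chromosome average. Zero for B and two for A means replacement. Zero and one means deletion. One and one, with healthy neighbouring assays, sends you back to comparing alleles.

For a replacement, chop the border reads into 15-mers, ignore those found in both subgenomes, and see where the identity flips. Amplify and sequence both junctions, then make one your routine marker once it works on known heterozygotes.

Last, write down everything lost, duplicated or disrupted, searching the sequence because annotations miss homoeologues. Study sequence and expression copy by copy, since the total can go up even with B absent. Many genes have changed at once, so you still owe me a functional test.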